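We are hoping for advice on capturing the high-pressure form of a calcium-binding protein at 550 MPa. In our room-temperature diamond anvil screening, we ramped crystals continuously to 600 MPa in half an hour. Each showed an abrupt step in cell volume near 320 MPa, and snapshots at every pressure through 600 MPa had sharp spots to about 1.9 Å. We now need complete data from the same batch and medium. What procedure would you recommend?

Repeat your screening ramp and collect at 550 MPa. A volume step does make me check one thing, which is whether diffraction survives it. When a crystal goes blank at a transition, possibly because its molecules switch out of step, I would try resting a fresh one overnight at a substantially lower pressure. Yours stay sharp through the change and beyond the target, so they have no need of that rest.

1. Load a fresh crystal in the same medium and compress at the established rate, using only brief exposures to limit the dose.
2. Stop at 550 MPa and let the pressure reading and lattice parameters level off.
3. Index the pattern afresh, since a transition can alter symmetry, and record the data. Add crystals in other orientations if coverage is incomplete.
4. Measure reference structures in that medium at ambient pressure and around 250 MPa.

Confirm that the target volume lies on the branch above the transition pressure. Then superpose the models to distinguish ordinary compression from the rearrangement associated with the step.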